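Why would an RNA switch engineered to stay off stay on? I've been reading about riboswitches, where flipping base pairs in a transcription-stopping hairpin should destroy only a rival fold. A few flips can also spoil the hairpin, though nobody knows why. What I take from this is that a function preserved on paper still needs measuring.

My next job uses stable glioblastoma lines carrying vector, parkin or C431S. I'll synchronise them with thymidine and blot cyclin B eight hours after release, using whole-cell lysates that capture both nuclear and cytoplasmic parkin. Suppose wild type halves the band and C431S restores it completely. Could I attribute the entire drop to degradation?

My substitution corresponds to the flips, ligase activity to the rival fold, and transcriptional repression to the supposedly untouched hairpin. In fact, C431S also weakens repression of cyclin B mRNA, so complete recovery would tempt me to overstate degradation.

With the hairpin one can retreat to fewer flips, but I'm already down to one residue. I'll leave the enzyme intact and attach an N-terminal nuclear export signal instead. After confirming nuclear depletion and matching wild-type abundance, I'll measure transcript and protein together. If the mRNA falls only with wild type, but the protein also falls with exported parkin, I'll report probable dual control and test the degradation component by measuring half-life.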